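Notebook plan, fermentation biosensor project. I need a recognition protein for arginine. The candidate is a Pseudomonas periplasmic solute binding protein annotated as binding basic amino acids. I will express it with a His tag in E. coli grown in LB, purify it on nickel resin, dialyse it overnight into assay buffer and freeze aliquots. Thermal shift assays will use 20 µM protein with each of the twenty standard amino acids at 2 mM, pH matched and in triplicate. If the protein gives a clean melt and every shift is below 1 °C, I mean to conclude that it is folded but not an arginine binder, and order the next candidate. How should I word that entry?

The weak point is the history of the binding site. This protein folds inside cells rich in arginine and related metabolites, and binding proteins of this family can close tightly around a ligand. Nickel washes remove what is free, but need not empty the site. Overnight dialysis is also less thorough than it sounds, because a released molecule can rebind many times before reaching the membrane. Freezing does nothing dependable to release it. The supposedly unliganded reference could therefore be a complex, and would melt just as cleanly.

That alone does not sink the assay. One equivalent of retained arginine contributes at most 20 µM, so adding 2 mM raises the available concentration at least a hundredfold. If binding equilibrates during heating, the melting temperature should still rise by several degrees, even with the site initially full. Masking needs something more, such as an occupant that binds much more tightly than arginine, or a complex that releases its ligand only as it irreversibly unfolds. Neither is demonstrated, but twenty flat results cannot exclude them, and triplicates would share the same occupant.

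The other objections are weaker. Matching pH removes the obvious artefact from basic amino acids. The ligand concentration is ample for any affinity typical of this family, and a terminal His tag is unlikely to block the cleft. A cooperative melt reasonably supports folding. The annotation could simply be wrong, or refer to ornithine, so a true negative is entirely credible. My objection is to recording it as a property of the protein when nothing has shown the site to be available.

Write: "Folded as purified; no thermal shift with 2 mM arginine; site occupancy unknown." A true negative is more likely than not, but retained ligand remains a risk. Before rejecting the candidate, unfold one aliquot on nickel resin, wash in denaturant, refold and repeat the arginine comparison. If it melts cleanly and still does not shift, record "no detectable arginine binding" and order the next.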